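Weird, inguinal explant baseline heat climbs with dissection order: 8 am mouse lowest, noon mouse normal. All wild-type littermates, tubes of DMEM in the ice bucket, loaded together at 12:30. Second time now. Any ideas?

My best bet is time on ice, since your first sample waits four and a half hours and your last only thirty minutes. Hours of chilling can depress basal heat in mouse fat even after rewarming in the calorimeter. I'd consider these causes, in order:

- Cold storage is lowering the baseline. Put pieces straight into DMEM at 37 °C and hold them in a CO2 incubator with loose caps. Kept warm and fed, inguinal fat loses little basal output for up to six hours, which covers your morning.
- The medium is drifting alkaline. Bicarbonate DMEM loses CO2 in air, so check whether the early tubes look more purple and measure their pH. For bench holding, use low-bicarbonate medium with 20 to 25 mM HEPES at pH 7.4 in a 37 °C bath.
- The mice are changing through the morning. Time of day, time without food and repeated cage disturbance can all affect fat metabolism, so standardise food access and narrow the dissection window.

To separate these, split one 8 am mouse's pads among your usual DMEM on ice, HEPES medium on ice and DMEM in the incubator. Run some pieces immediately and the rest at 12:30. Compare basal heat per gram, since an agonist response may survive even when the baseline is depressed. Rescue by warmth alone points to cold, rescue by HEPES points to pH, and low heat even in fresh pieces points to the mouse.

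If every holding method loses signal, dissect and load in small batches to shorten and equalise the wait. Either way, balance future treatment groups across dissection order so this can't masquerade as an effect.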